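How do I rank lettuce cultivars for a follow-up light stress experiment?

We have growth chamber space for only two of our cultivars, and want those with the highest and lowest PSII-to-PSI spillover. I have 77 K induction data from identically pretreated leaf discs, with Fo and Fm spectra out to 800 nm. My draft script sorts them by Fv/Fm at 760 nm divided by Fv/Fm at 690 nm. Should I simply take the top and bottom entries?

Correct each cultivar for direct PSII light before sorting. PSII's tail lingers as PSI fades, supplying perhaps 10–20% of Fm at 760 nm, and unequal contributions could reorder your list.

Plot R = Fv/Fm through 730–780 nm and pick its low point, typically near 750 nm. Fit that curve to R = RI + (R690 − RI)·γ, using your Fm spectrum in γ = (a + bλ)/Fm(λ). The unknowns are a, b and RI, which is PSI's Fv/Fm. Rank by (R/R690 − γ)/(1 − γ) at the low point, treating close scores as ties because the PSII share γ is only estimated.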